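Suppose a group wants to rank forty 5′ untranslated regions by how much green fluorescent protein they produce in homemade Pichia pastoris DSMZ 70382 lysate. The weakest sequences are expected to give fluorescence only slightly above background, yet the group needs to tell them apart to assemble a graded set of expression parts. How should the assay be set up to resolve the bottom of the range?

Resolving weak sequences depends on lifting their signal above background, and the energy supply makes a large difference. The obvious route is to optimize in gel-filtered lysate, where creatine phosphate with creatine kinase can be expected to come first. That route overlooks fructose-1,6-bisphosphate (FBP), which yields about twice as much of this reporter as creatine phosphate when the lysate is crude. Tuning creatine phosphate could reduce the difference, but crude lysate with FBP is the best starting choice and needs neither column nor purchased kinase.

1. Prepare enough extract for the whole panel. For each gram of washed cells, add 1 mL of 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors.
2. Bead-beat in the cold with 0.5 mm zirconia beads, beginning with two cycles of 15 seconds. Clear for five minutes at 1,500 g and ten minutes at 8,000 g.
3. Leave the extract crude, with no desalting or dialysis. Bring it to 5 µg/mL yeast tRNA and 150 U/mL RNase inhibitor.
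4. Make one master mix giving 35% lysate, 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES and 141.5 mM potassium acetate. Include 0.5 mM ATP, 1 mM other nucleoside triphosphates, 0.1 mM amino acids, 0.25 mM spermidine, 5 µM polyG, 1 mM DTT and the usual T7 RNA polymerase.
5. Add no NAD, since 0.33 mM costs yield that the weak sequences cannot spare. Omit cyclic AMP and phosphate, which do not detectably help.
6. Run equal molar amounts of each template in replicate, with no-template wells and a common reference construct on every plate.
7. Subtract background and divide each signal by the corrected reference signal.

Rank all forty sequences under these conditions, and select for the graded set those whose differences clearly exceed the scatter among replicates.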